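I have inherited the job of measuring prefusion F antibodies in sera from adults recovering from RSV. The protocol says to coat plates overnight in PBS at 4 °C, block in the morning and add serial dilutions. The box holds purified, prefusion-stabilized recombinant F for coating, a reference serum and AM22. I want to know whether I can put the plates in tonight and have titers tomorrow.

Refrigeration is a concern when the antigen is unfixed virus from an RSV clinical isolate. On those particles, a day at 4 °C can deplete prefusion F while total F holds steady, which makes brief coating at 20 °C the better starting point.

My antigen is a recombinant protein engineered to hold its prefusion shape, and there are no virions in the coating solution. That concern gives me no reason to alter this protocol. I will coat at 4 °C tonight and run the sera tomorrow with the usual reference and AM22 controls.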